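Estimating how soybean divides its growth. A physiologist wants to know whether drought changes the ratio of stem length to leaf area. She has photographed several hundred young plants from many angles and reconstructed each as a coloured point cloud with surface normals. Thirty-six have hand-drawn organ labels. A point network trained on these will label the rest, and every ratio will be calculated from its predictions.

Her ratios depend on finding stems in unfamiliar plants. Training with sensor-sized coordinate jitter may barely help, whereas jitter that wrecks organ shapes can add around 15 points of stem F1, probably by discouraging memorised positions. She should scale plants to unit height, compute normals, and then add fresh, unclipped Gaussian noise to training coordinates alone at each load. She should try standard deviations of 0, 0.02, 0.04, 0.08 and 0.12, continuing until validation stem F1 plateaus. Evidence is limited, so untouched plants must confirm her choice before she calculates ratios from clean clouds.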